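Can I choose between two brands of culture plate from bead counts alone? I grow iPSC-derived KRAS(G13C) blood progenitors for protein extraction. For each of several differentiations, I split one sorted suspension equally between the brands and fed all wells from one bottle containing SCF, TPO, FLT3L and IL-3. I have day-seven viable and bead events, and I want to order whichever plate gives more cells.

Yes, your counts answer that question.

The cytokines would need a closer look if you were ranking mutant against wild type. Heterozygous G13C progenitors have the edge in cycling and survival with just SCF and FLT3L, but finish with fewer cells than wild type once IL-3 is included. High BCL-xL in the remaining cells would not show that the culture had survived better, either. Reports from different labs disagree, so test with and without IL-3 if you ever make that comparison.

Your plates, however, received the same suspension and the same medium. There is no difference in genotype for the cytokines to act on, so analyze this as an ordinary paired experiment.

Work out each well's yield as viable events × beads added / bead events. Average the wells for each brand within a differentiation, and divide one brand's mean by the other's. If the ratios consistently favor one plate across differentiations, order it. If they scatter closely around one, buy the cheaper plate.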